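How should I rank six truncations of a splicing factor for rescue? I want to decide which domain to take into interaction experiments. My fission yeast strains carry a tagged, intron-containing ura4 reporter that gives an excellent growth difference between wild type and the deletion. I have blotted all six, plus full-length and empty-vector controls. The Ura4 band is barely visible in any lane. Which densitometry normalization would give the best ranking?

Normally you would divide by a loading control, but with even full-length rescue near background, you would be ranking noise. Cells grow on less Ura4 than a blot detects, so your best plate reporter is probably too weak here.

Shorten its branchpoint to 3′ splice site distance in steps, and blot each version with full-length factor and empty vector. Choose an intermediate version giving a strong rescued band and a clearly weaker empty-vector band, even if both strains grow without uracil. Rank your truncations with that, and keep the original for plates.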